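Injected under an infected mouse's skin, the solvents DMSO and polyethylene glycol can reduce inflammation and bacterial counts without any drug. A medicine dissolved in them has less disease left to treat, and looks weak beside the solvent control.

Similarly, DNA inserted to allow later deletion of the mouse gene Atf4 can itself disable the gene. The controls then already lack the protein, and deletion seems to do nothing. Both comparators have done some or all of the treatment's work.

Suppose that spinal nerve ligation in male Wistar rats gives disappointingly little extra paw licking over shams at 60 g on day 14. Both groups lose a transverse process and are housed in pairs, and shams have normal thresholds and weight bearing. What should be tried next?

Here too the baseline is an intervention, whose own effect gets subtracted. Bone removal corresponds to the solvent or insertion, and could make a successful ligation look feeble. Unlike the insertion's effect, it can fade.

Day-14 shams can remain hyperalgesic on the operated side despite normal thresholds and stance. Laboratories differ, so check with age-matched naive rats. Before surgery and at the endpoint, apply filaments from 0.008 to 100 g, grading responses from 0 (none) to 4 (licking or biting). Calculate the area above a score of 1.2, from the preoperative threshold upward, and compare its change in shams and naive rats. If shams rise more, treat them as surgical controls, or consider day 28.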